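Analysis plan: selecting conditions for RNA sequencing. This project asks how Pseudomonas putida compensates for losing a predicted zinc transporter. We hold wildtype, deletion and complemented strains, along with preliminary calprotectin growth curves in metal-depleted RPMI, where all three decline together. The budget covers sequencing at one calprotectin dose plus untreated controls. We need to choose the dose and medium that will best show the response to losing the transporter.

The sequencing dose will come from a new series containing excess manganese and no added zinc. Calprotectin withholds both metals, so the existing curves may reflect manganese starvation shared by every strain. Sequencing those cultures could bury the transporter's effect under that common stress.

1. Medium. Chelex-treated RPMI will receive 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄, with MnCl₂ at 25 µM final.

2. Capacity. Calprotectin in µg/mL divided by 24 gives µM heterodimer, each binding one manganese. Our maximum of 400 µg/mL binds about 17 µM, leaving a surplus.

3. Plates. Four parts medium will be combined with one part calprotectin in 20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂, spanning 0–400 µg/mL. The calcium supports tight binding.

4. Inoculum. Overnight cultures will be diluted 1:20 into unsupplemented Chelex-treated RPMI for one hour, then 1:50 into wells.

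5. Controls. Parallel series will contain neither metal, 25 µM zinc alone, or both. We require a mutant deficit with manganese alone that zinc corrects. Rescue alone is insufficient, since excess zinc also fills the manganese site.

6. Analysis. After inspecting raw curves, we will divide growth at 10–12 hours by that of the same strain and medium without calprotectin. Only converged fits will yield an IC50. Minimal zinc will be added only if a strain cannot grow in the manganese medium without calprotectin.

7. Confirmation. We will test rich medium with 10–25 µM TPEN, including zinc rescue and the complemented strain.

We will sequence in the manganese medium at a dose where wildtype grows well and the mutant clearly lags. Support for this design is narrow and other laboratories report mixed outcomes, so a pilot will check doses, timing and manganese tolerance before any libraries are made.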